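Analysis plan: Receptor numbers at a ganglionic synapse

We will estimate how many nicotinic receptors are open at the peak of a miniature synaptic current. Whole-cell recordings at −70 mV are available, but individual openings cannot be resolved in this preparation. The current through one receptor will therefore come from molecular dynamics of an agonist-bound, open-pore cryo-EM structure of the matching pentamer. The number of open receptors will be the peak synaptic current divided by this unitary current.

Restraining the deposited model could lock its extracellular entrances too narrow, understating inward current and inflating receptor numbers severalfold. We will therefore begin with four 1 µs simulations without voltage or backbone restraints, keeping agonist weakly tethered. Once domain RMSDs and entrance widths stabilise, we will preselect at least two representative snapshots whose pores remain open and hydrated. Voltage runs will restrain each backbone to its snapshot at 5 kcal/mol/Å². Because validation is sparse, we will report counts for each snapshot and a deposited-model control, pending single-channel measurements on expressed receptors.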